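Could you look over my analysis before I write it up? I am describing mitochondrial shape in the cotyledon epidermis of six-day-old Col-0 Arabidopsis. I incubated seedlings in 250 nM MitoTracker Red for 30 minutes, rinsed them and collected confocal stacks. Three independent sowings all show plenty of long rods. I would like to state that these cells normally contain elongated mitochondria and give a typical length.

All three sowings went through the same dye bath. MitoTracker Red can yield larger, more elongated mitochondria in Arabidopsis than genetically encoded labels, and repeating the experiment repeats that effect. Your claim needs plants that were never stained.

1. Grow a stable matrix-targeted GFP line and image its cotyledon epidermis on day six under your usual lighting. This supplies your typical length. Confirm the shape with an outer membrane reporter, since proteins can also disturb it.

2. To evaluate your recipe, stain some GFP seedlings and mock-stain others, matching solvent, the 30 minutes, rinsing and coverslip time.

3. Measure both sets in green with fixed settings. Average the seedling medians and compute 100 × (stained / mock − 1), with a confidence interval across seedlings.

4. If the interval allows enough inflation to change your description, lower the dose, shorten the incubation and retest. Evidence is limited, and no dose is established as safe.

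For now, you can report rods in stained cells, noting that native mitochondria may be shorter.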